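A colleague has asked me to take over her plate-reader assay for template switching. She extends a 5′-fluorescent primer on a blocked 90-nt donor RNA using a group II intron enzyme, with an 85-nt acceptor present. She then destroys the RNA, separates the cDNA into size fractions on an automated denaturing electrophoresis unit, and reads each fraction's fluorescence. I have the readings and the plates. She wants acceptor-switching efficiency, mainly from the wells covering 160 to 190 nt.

A well lights up whenever labeled cDNA of the right size lands in it, whatever was copied. Donor followed by acceptor gives about 175 nt here. But the enzyme can also jump onto a second donor despite the block, giving about 180 from its end or less from an internal site. Leftover primer may initiate at template ends and populate other long fractions. Adding up fluorescence would credit all of this to the acceptor.

I'll therefore sequence every longer fraction, making sure amplification works without acceptor sequence. Each well's fluorescence, I, gets two weights, both calculated over all its reads. The first, c, is the share that begins with a properly primed, complete donor copy. The second, a, is the share that does so and continues into acceptor. Taking U as finished, unswitched fluorescence, I get percent efficiency from 100 × Σ(I × a) / [U + Σ(I × c)].

I can't predict the correction's size, and the formula is unvalidated. Fractionating a reaction without acceptor will give me a rough independent check.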